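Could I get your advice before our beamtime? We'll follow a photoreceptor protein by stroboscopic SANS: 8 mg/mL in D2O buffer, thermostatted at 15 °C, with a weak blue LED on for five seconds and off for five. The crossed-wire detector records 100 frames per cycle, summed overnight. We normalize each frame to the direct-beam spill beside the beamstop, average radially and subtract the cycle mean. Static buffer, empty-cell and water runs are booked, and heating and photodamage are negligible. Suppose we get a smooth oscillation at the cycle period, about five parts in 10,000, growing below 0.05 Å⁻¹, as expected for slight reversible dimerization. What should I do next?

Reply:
Dimerization would raise the forward scattering, so the shape you describe is plausible. At five parts in 10,000, however, it matters what else repeats every ten seconds. Slow reactor drift and ambient temperature changes are not locked to your cycle and should average away overnight. You have excluded heating and damage, and exchange with D2O will not reverse in step with the lamp.

The LED itself is harder to dismiss, because it is also a switched electrical load. A crossed-wire detector turns small charge pulses into counts and positions through amplifiers and discriminators. Coupling from the driver, through a shared supply or ground, could slightly alter the counting efficiency or position assignment. That error would be synchronized with your frames and would survive any amount of summing. Smoothness is no guarantee, since supplies and electronics can settle gradually.

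Normalization would cancel a perfectly uniform gain change, but your reference is the spill beside the beamstop, a small region on a very steep intensity gradient, counted by the same detector. A tiny apparent displacement, or a different response on those busy wires, would change the divisor for the whole frame. After subtracting the cycle mean, you would be left with a scaled copy of the static scattering curve, which grows at low q much as a dimer signal does. Your booked buffer, empty-cell and water runs cannot reveal this, because nothing is being switched during them.

Before interpreting the oscillation, I would repeat the run on the same protein with the LED cycling at the same current and its light blocked before the cell. Keep the cabling, framing and reduction identical, and collect comparable counts, so reserve a second night now. The protein preserves the low-q intensity that buffer would lack. If the oscillation persists, it is instrumental, and if it disappears, you have good evidence for a light-driven structural change. An artefact is far from certain, but credible enough to justify that night.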